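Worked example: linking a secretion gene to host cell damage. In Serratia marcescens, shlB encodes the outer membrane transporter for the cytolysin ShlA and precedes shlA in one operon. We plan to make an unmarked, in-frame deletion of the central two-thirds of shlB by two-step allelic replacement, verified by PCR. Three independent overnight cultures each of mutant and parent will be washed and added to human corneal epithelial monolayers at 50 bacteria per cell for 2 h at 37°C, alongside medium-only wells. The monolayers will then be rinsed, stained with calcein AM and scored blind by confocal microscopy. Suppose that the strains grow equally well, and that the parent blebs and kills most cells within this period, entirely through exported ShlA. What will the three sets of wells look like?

Because shlB sits upstream of shlA, the first thing I would consider is whether the deletion also lowers shlA expression. Polarity usually comes from an inserted cassette or a premature stop that interrupts transcription or coupled translation. Your unmarked, in-frame deletion introduces neither, and it preserves the end of shlB and the translation start of shlA. A large effect is therefore unlikely. It would also leave the images unchanged, since ShlA cannot be exported without its transporter, however much is made. Complementation with shlB would formally confirm the attribution.

The other possibility is that ShlA retained in the mutant escapes from lysed bacteria and damages the monolayer anyway. That would require substantial release of active protein within two hours. However, ShlB is needed to activate ShlA as well as to export it, so the retained form is essentially inactive, and washing removes material accumulated overnight. With equal growth and all the damage attributable to exported ShlA, the mutant has no substantial route to injuring the cells.

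The medium-only wells should show a continuous sheet of flat, brightly green cells with only occasional blebs or dead cells. The mutant wells should look essentially the same. The parent wells should show far fewer calcein-positive cells, with rounded, blebbed, dim or dark cells among those remaining, and gaps wherever damaged cells were rinsed away. Dead cells retain little calcein, so their blebs will be easiest to see in transmitted light.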